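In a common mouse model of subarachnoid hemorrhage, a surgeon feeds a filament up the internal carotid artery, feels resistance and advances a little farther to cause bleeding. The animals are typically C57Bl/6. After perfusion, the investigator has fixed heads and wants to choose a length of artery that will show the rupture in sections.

A stiff filament tends to travel straight, whereas this artery bends sharply just inside the skull. That probably explains why C57Bl/6 tears usually appear there, and why bifurcation samples can miss most of them. Some filaments pass the bend, so the sample must cover both possibilities. Under direct vision, cut flush with the carotid canal's inner opening and keep everything through the beginnings of the middle and anterior cerebral arteries. Section from the proximal end. Evidence is limited, so check your strain and filament by tracing exits in freshly euthanized mice, with the filament left in place.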